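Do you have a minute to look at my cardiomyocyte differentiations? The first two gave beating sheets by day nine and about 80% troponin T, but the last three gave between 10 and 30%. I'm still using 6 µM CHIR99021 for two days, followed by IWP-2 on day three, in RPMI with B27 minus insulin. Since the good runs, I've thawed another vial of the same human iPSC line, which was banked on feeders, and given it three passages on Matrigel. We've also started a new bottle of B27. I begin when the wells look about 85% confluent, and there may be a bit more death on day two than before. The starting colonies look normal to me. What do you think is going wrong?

My best bet is that the new thaw hasn't fully adapted from feeders and is responding differently to CHIR. Three passages on Matrigel is early, and colonies can look normal while their growth rate and best CHIR dose are still shifting. Give them another three to five passages, splitting at 70 to 80% confluence, and check how long the cells in your good runs had been off feeders.

The B27 comes next, particularly if the lot changed. Lots vary enough to affect both survival and the response to CHIR. Check today that the bottle really is minus insulin, since early insulin suppresses cardiac differentiation, and borrow a proven lot if yours is gone.

Third is density, because 85% by eye can hide quite different cell numbers, and sparser wells tolerate CHIR poorly, which would fit the extra death. Seed counted cells two days ahead, trying about 0.5, 1 and 1.5 × 10⁵ per cm², with Y-27632 for the first day only.

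To separate these, run one plate with 4, 5, 6 and 8 µM CHIR against both B27 lots at the middle density, adding the other densities at 6 µM. Use fresh CHIR and IWP-2 aliquots, keep the timing exact, and include cells from the good runs if you have any. If only the proven B27 works, replace the bottle. If another dose or density rescues both lots, the cells' window has moved, and you should recheck it once they've adapted.

For an early answer, stain spare wells for brachyury on day two, when most cells should be positive. Weak staining suggests too little CHIR or unresponsive cells, while heavy death suggests too much. If staining is good but troponin stays low, try starting IWP-2 at 48 hours.

Should nothing work, test for mycoplasma, check OCT4 by flow and the karyotype, and thaw an earlier vial. Once you're back near 80%, bank the adapted cells and reserve that B27 lot.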